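**Interpreting a normal phenotype**

Someone studying a bacterial sensor kinase would naturally assume that a mutant with normal reporter output has a normal enzyme. But a small remnant of kinase activity can drive the entire response, and direct rate measurements may reveal severe impairment. Any output that reaches its maximum early can make contributing residues seem unnecessary.

**Worked case**

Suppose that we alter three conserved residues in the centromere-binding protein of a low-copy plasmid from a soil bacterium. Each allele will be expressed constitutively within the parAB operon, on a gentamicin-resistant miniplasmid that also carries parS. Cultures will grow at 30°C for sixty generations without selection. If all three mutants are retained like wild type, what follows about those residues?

The measurement lies several steps beyond the altered protein, so it may stop responding well short of full activity. The binding protein corresponds to the kinase, and retention to the reporter. Any resulting error would favour calling the residues unimportant.

There is specific reason for suspicion. In mini-F, expressing partition genes beside their centromere hides substantial defects, even from a constitutive promoter. Supply from another plasmid magnifies small effects into hundreds-fold ones. The kinase analogy cannot predict this remedy, whose mechanism is unknown and whose usefulness in the soil plasmid needs checking.

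Conclude for now only that the mutants suffice in this arrangement. Next, put each whole operon on a compatible low-copy vector, and build a parS test plasmid without partition or killing genes. Adjust expression until wild type stabilizes it fully, and use empty vector to define maximum loss. Selecting only for the supplier, measure each mutant's loss relative to wild type. A gap appearing only in this layout, at comparable protein levels and copy number, would identify a defect that the original assay concealed.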